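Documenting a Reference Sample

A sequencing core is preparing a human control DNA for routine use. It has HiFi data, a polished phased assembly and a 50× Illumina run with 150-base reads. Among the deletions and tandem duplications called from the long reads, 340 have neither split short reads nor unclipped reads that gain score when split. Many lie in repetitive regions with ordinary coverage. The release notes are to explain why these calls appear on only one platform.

A quick note saying "identical repeats, no novel junction" would probably be wrong for most of the duplications. Some three in four unsupported duplications have junctions that short reads could recognize, yet these typically receive only a read or two without errors. Deletions are more often hidden by identity, but a substantial minority are distinctive too. Ordinary coverage offers no reassurance, as it counts error-laden reads and reads from other copies.

Begin with trustworthy alleles, because consensus mistakes create false novelty and suppress perfect matches at once. Select calls at least 4 kb apart, partition their long reads by allele, and build consensuses with 2 kb flanks. Each must contain a single structural variant of the expected size, closely match at least three spanning reads, and leave no residual variants on its haplotype.

Next, establish what short reads could show. Extract every 150-base window that crosses a breakpoint, and align it to the local reference both before and after introducing that variant alone:

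Expected support = windows scoring better after the edit ÷ all crossing windows.

Then establish what was actually read. Map the Illumina data to the alleles and count reads that traverse a breakpoint with no mismatch or indel. A heterozygous junction should receive about 25 reads before errors, so take the supported calls as the practical standard.

Tabulate the measures against each other for each variant type. Expected support under 0.3 signals an uninformative junction, which may also be poorly covered. A value of 0.5 or above with fewer than five perfect reads suggests deficient sequencing. When both are high, review the aligner and caller thresholds, because the formula credits even tiny score gains.

Finally, simulate 150-base reads at 50× from the assembly and repeat the search. If sequencing is responsible, almost only the low-scoring junctions will remain unsupported.

Publish the sample's own class fractions. The rough proportions above rest on limited human Illumina evidence and may not hold at complex loci. Nor do the counts establish a mechanism such as GC bias.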